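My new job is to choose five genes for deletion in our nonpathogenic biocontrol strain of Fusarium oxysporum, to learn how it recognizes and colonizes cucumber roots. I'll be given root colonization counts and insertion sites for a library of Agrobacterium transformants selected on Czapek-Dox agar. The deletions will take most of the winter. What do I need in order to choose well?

Low counts could reflect a nutritional defect. Selection like ours has recovered mutants unable to grow alone on Czapek-Dox in another F. oxysporum strain, so I should check before ranking genes.

I'll raise bacteria-free, single-spore cultures of the poor colonizers and parent on rich medium. Then I'll spot washed conidia (2 μl, 10^7/ml), well separated, on potato dextrose agar and Czapek-Dox without supplements or antibiotics, and compare them after a week at 25°C. I'll choose my five genes from mutants that colonize badly yet grow like the parent on both.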